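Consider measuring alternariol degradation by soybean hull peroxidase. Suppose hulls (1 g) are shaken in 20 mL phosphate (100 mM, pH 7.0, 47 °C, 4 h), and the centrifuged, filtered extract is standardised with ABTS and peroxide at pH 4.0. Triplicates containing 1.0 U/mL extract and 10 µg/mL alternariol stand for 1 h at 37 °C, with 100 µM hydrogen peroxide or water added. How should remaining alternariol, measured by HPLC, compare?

Soybean hull peroxidase is a robust haem enzyme that readily survives extraction at 47 °C. Hydrogen peroxide converts it to an oxidised intermediate, which takes single electrons from phenols, producing radicals that couple or react further. Alternariol has three phenolic hydroxyl groups, making it a likely substrate, and its oxidation will reduce the parent HPLC peak.

The amounts are favourable. With a molar mass of about 258 g/mol, 10 µg/mL alternariol is roughly 39 µM. Each peroxide molecule supports two one-electron oxidations, so 100 µM is a comfortable excess while remaining low enough for this enzyme to tolerate. The water control lacks that oxidant, and any traces supplied by the extract should support little turnover. Adsorption or other losses to the extract would affect both sets.

One might hesitate because the activity was standardised with ABTS at pH 4.0, so the stated units need not describe the rate on alternariol, especially nearer neutrality. However, 1.0 U/mL conventionally corresponds to about 1 mM substrate per minute in the standard assay. Even a rate a thousand times lower would be roughly 1 µM per minute, enough to consume much of the alternariol in an hour, and the enzyme oxidises phenols over a broad pH range.

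The samples given peroxide should therefore contain substantially less alternariol, while those given water should remain close to the starting 10 µg/mL.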